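## Gavage takes about a week to transfer a gut community, and can fail

When you replace the gut microbiota of antibiotic-treated mice with another colony's, the transfer method sets the pace. In young female Jackson C57BL/6 mice, stool bacteria resemble those of Taconic donors after one day of co-housing, but only about a week after faecal or caecal gavage. An intervention begun a few days after gavage therefore acts on an incomplete community.

Total bacterial load hides this lag. It recovers within a day of gavage, and about four days after antibiotics end even without a transfer, so it cannot confirm engraftment. Stool can mislead too: two weeks after gavage, the community in the ileum (the lower small intestine) remains distinct from that of donors, whereas it is donor-like in co-housed mice.

The likely reason for co-housing's speed is that mice repeatedly eat fresh donor faeces, with no processing losses. However, some early resemblance could be donor material merely passing through.

## Co-house when days matter

A workable depletion is ampicillin (1 g/L), neomycin (1 g/L) and vancomycin (0.5 g/L) in drinking water for seven days, then plain water for one day. Pair each female recipient with an untreated, age-matched female donor in a fresh cage with autoclaved bedding, food and water.

Keep pairs together. Persistence after separation or beyond two weeks isn't established, and replacement may be incomplete even with co-housing.

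Gavage is fine for Taconic-to-Jackson transfer if you can wait and need only donor-like stool bacteria. Dose on two consecutive days, allow at least a week and verify composition. This schedule isn't established for males, human donors or stored material.

## Pilot each transfer direction

Gavage can work one way and fail outright the other. After five days of four antibiotics and three gavages, richer Envigo microbiota establishes in Jackson mice within a week. Reverse transfer stays negligible through four weeks, and the native community rebounds. Richness isn't established as the cause. Do not assume co-housing solves this, because direction can matter more than method.

Pilot each direction in a few recipients for four weeks, using your planned method and housing and including your intervention day. Using 16S sequencing at the gut site you study, compare their donor-specific and native sequence variants with those of untreated mice from both colonies.

By default, co-house with compatible live donors when you need donor-like stool within days or study the ileum. If you gavage, plan on at least a week before intervening.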